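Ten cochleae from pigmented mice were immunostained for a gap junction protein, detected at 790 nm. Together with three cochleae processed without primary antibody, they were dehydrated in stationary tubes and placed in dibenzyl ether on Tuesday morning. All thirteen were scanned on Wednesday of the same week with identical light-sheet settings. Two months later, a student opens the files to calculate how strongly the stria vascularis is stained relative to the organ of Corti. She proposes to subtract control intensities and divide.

The calculation follows from what contributes to a voxel. For a region r, the mean recorded intensity is approximately

I(r) = S(r) + B(r) + A(r, t).

Here S is specific staining, and B combines camera offset, ordinary autofluorescence and stray secondary antibody. A is any fluorescence acquired during t days in the clearing medium.

The last term matters when cochleae remain in dibenzyl ether beyond one to two weeks. The stria then gains signal at 647 nm and especially 790 nm, which can exceed S even though the dye is intact. Such schedules call for clearing in batches or using ethyl cinnamate.

Here, the cochleae entered the solvent on Tuesday and were scanned on Wednesday, so t is one day. The onset is only roughly known, but one day is comfortably within the first week, when this fluorescence is not seen. The two months passed after the images were recorded. We can therefore drop A, leaving S(r) = I(r) − B(r). Controls have no specific staining and so measure B directly. The student's proposal is right, and she can proceed as follows.

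1. Outline the stria and organ of Corti by the same anatomical criteria in every volume, using matching cochlear turns.
2. Confirm that the regions are intact and unsaturated, and measure the mean intensity of each.
3. Average the three controls separately for each region to obtain B(stria) and B(Corti).
4. For every stained cochlea, calculate R = [I(stria) − B(stria)] / [I(Corti) − B(Corti)].
5. Check that the denominator is well above the variation among controls, because dividing by a value near zero makes R unstable.
6. Report the ratios and their spread, averaging paired ears so that each mouse counts once.

A ratio above one indicates stronger staining in the stria. The existing scans answer her question, with no storage correction or new preparation needed.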